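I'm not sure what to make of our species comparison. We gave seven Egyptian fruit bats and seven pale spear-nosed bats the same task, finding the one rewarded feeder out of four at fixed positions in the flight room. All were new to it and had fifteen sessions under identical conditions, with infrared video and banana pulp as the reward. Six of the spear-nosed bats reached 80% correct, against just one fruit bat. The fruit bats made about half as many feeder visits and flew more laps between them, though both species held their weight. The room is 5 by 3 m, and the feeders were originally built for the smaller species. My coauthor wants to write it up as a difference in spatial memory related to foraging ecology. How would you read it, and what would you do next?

I'd read it as a performance difference that lighting or the apparatus could easily explain. Does infrared video mean the room was dark? If so, I'd suspect that first. Naive Egyptian fruit bats can fail to learn a feeding location in near darkness yet find it there once it's familiar, probably because they learn the layout by sight.

They are also roughly three times heavier, and fewer visits with more laps is what you'd expect if turning and landing were awkward. Half the visits also means half the chances to learn. Stable weight doesn't rule out weaker motivation, either.

Start with the data you have. Plot accuracy against cumulative visits for each bat, and score the videos for aborted landings. Overlapping curves would suggest less practice, while aborted approaches concentrated at the rewarded feeder would suggest they remember it but struggle to land.

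Then fit larger, grippy landing surfaces clear of the walls, ideally in a bigger room. Light it to about 28 lux and bait all four feeders until both species land readily, testing before the daily meal. Rerun in the light with a new layout, equal numbers of choices, and inaccessible banana in the unrewarded feeders to match odor. Once they reach criterion, retrain at your original light level with the feeders unmoved. To check whether light itself matters, compare learning of fresh layouts in light and darkness, in counterbalanced order.

A gap that survives in the light would be worth reporting as a species difference in spatial learning, with a delayed, unbaited probe to test memory. Foraging ecology would still belong in the discussion, because two species can't separate it from ancestry, size or sensory differences.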